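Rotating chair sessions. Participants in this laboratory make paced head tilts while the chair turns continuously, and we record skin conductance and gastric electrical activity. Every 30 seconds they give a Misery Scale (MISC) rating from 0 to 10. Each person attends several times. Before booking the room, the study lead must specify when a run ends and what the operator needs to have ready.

Most people would end the run at 6, mild nausea, counting on time to brake before retching at 9. That whole climb can fit between two prompts.

1. Decide whether vomiting is tolerable. If it is not, brake at any rating of 5 or above, or 4 for greater caution. These thresholds precede nausea but are untested.
2. If you use 6, prepare consent wording, bags and cleaning for retching or vomiting in a quarter of runs. This is the top of a tentative 6–25% range borrowed from linear oscillation, and chair rates may differ.
3. Have participants call out every change, because the next prompt may come too late.
4. Never add time because ratings have flattened. Abrupt escalation can follow a plateau, and standard accumulation models miss it.
5. Summarise steadily rising runs as final rating divided by duration, so that short runs remain useful.
6. Pilot the rule and observe after braking, since otherwise cases go unrecorded. Count them per person and per run, and lower the threshold if needed. No cases among n people still allows a risk around 3/n.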